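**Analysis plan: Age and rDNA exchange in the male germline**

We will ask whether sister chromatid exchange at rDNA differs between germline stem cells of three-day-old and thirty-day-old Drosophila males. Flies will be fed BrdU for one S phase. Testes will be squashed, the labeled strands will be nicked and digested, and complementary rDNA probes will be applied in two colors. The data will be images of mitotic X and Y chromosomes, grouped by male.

**Eligible preparations.** We will analyze only testes fixed for 4–5 minutes in 13% acetic acid/4% formaldehyde (130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water). The customary 45% acid fixative is excluded because equally short treatment can generate BrdU-independent hybridization. Acid breaks probably open both strands to exonuclease III. The resulting signal on the wrong sister could create or obscure apparent exchanges, and its extent has not been quantified, so we cannot subtract it afterward.

**Batch acceptance.** Every batch will include fully processed males of both ages that received no BrdU. Scoring will begin only if these show essentially no signal. Because 13% is a working value, a failed control will prompt us to test lower acid concentrations until controls are blank and chromosomes are still readable.

**Scoring and comparison.** A reader blind to age will classify chromosomes as unexchanged when the probes mark opposite sisters, and as exchanged when the signals switch reciprocally. We will compare exchange fractions between ages, treating males as the replicates and reporting confidence intervals.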